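An instrument that sorts molecules along one scale cannot tell apart those that arrive at the same place. Their signals merge, usually under the name of whichever one the experimenter was seeking.

Plant engineers meet this when making the drug precursor taxadiene in leaves. Adding an upstream enzyme raises a native compound that leaves the gas chromatograph at almost the same moment and shares taxadiene's main ions. Yield seems to climb even when there is no more taxadiene.

Imaging researchers meet it in magnetic resonance spectra of mouse lumbar spinal cord. A peak conventionally labelled myo-inositol is probably mostly glycine there, so its growth during inflammation can be mistaken for evidence that glial cells are reacting.

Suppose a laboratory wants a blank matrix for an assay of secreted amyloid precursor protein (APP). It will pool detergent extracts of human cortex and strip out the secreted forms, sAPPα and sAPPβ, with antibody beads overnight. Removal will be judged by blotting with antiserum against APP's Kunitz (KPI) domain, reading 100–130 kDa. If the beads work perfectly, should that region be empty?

Probably not. The size window, like the two peaks, has more than one contributor. Full-length APP dissolves in detergent and runs with its secreted fragments. Anti-KPI can also reveal a band near 100 kDa, perhaps immature APP or the related APLP2. Their signal could be read as leftover secreted protein, and a good blank discarded.

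Before depletion, co-probe the pool with anti-KPI and cleavage-specific anti-sAPPα in different colours, running anti-sAPPβ alongside. Neither cleavage-specific antibody recognises the extra band, so leave it out and measure only the KPI band aligned with the upper sAPPα band. Even this represents pooled APP-KPI and need not vanish. Judge the beads by the two cleavage-specific signals, both of which should disappear if removal is complete.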